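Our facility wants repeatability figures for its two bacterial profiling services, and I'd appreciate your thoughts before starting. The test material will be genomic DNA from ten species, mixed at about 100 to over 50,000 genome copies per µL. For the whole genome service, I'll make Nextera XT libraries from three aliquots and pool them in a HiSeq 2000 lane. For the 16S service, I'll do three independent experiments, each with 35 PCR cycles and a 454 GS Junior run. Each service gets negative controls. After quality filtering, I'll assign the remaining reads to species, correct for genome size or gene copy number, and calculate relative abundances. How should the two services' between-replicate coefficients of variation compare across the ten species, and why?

I'll start by following a genome from the rarest species, at roughly 0.1% of the mixture. If a microlitre is pipetted, it travels with about a hundred genome equivalents of its own kind. Could that bottleneck make both services equally noisy? Intact genomes would give about 10% sampling variation, but extracted chromosomes are already broken into many pieces. Shotgun sequencing can count almost all those pieces, lowering that variation to roughly a percent or two, whereas 16S sees only the few hundred carrying its target.

In the Nextera tube, my DNA is cut and tagged within minutes, amplified for about twelve cycles, cleaned and loaded. Its GC content may affect recovery, but similarly in each aliquot. With tens of millions of reads per library, even this species should receive tens of thousands, so counting noise is roughly 1% or less.

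In the 16S tube, my fragment competes for primers through 35 cycles. Early luck is inherited, small efficiency differences compound, and late products reanneal or form chimeras. The GS Junior then samples only tens of thousands of usable reads. My species might get 20 to 100, implying roughly 10 to 20% variation from counting alone. Dividing by genome size or gene copy number won't remove that scatter.

I also wonder whether the shared HiSeq lane flatters the shotgun service, since the 16S replicates include separate runs. It does somewhat, but run effects on species proportions would need to reach around 10% to close the gap for rare species, which seems unlikely.

I therefore expect lower coefficients of variation from whole genome sequencing for most or all species: roughly a few percent, against roughly 5 to 30% or more for 16S, with the widest gap among rare species. An abundant species could tie or reverse by chance. I'd report each against abundance, labelling the figures as within-run library repeatability and between-run precision respectively.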